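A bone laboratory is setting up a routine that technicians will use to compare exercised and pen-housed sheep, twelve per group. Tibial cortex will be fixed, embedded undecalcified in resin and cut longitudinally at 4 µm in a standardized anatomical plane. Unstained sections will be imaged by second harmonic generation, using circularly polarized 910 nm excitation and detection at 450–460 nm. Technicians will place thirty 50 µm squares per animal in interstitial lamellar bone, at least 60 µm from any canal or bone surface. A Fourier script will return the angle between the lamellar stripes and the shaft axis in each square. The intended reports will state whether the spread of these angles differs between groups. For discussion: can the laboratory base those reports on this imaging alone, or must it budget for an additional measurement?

The reports concern the angle of lamellae to the shaft, so I need to know whether anything between the tibia and the spreadsheet could turn that angle into something else. Fixation and embedding can shrink tissue, but mineralized cortex barely deforms. Cutting at 4 µm can leave cracks, knife scores and chatter, which a Fourier script might read as stripes. Those are usually recognizable because they run across the tissue's own structure, so they matter for placing squares but do not call for another instrument. An oblique cut would change the apparent angles, but the plane is standardized. The section could also rotate on the slide, which would add false spread if squares from several sections were pooled without a common axis.

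Under the microscope, could the light come from something other than collagen? The second harmonic of 910 nm is 455 nm, in the middle of a narrow detection band, and with no stain I expect little competing fluorescence from tissue or resin. Linear polarization would favor fibrils lying in one direction, but circular polarization removes that preference within the image plane.

My more serious doubt is what the stripes mean. A dark band could hold less collagen, less ordered collagen or fibrils tilted out of the section, and fibrils need not run along the band that contains them. That would matter for a claim about fibril direction. Here, though, any of those sources of contrast alternates with the layering, so the stripes still trace the lamellae.

Next the image becomes a number. Taking a typical repeat of 5 to 7 µm, a square holds about seven to ten periods, enough to define a direction. Staying 60 µm from canals and surfaces limits strong edges and tight curvature. Interstitial bone may partly predate the exercise, which could weaken a group difference, but it would not make the comparison of those angles false. Finally, the thirty angles reduce to one spread per sheep, giving twelve independent values per group.

I am confident that the laboratory can base these reports on this imaging alone, with no additional measurement. I would just have technicians record the shaft axis on every section and keep squares off visible cutting damage.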